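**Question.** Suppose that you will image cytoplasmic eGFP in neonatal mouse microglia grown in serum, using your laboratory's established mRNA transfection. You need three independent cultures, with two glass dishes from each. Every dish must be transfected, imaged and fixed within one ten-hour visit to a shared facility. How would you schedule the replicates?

**Model answer.** The timetable rests on a delivery method customary for difficult cells. Such customs can waste effort when a cell's reputation hides another route that would meet the experiment's needs.

These cultures can indeed be easier to transduce than is assumed. Single-stranded AAV-DJ with a CBh promoter, at 5 × 10^4 genomes per cell, can give low, even expression in one to two days, although results differ among laboratories and adopters should test it first.

For that to matter, however, at least a day must be available after delivery. Here there are ten hours, and mRNA, which is translated directly in the cytoplasm, yields protein within a few. Book three visits, one per culture. Transfect both dishes on arrival, image six to eight hours later, fix, and treat each culture as one replicate.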